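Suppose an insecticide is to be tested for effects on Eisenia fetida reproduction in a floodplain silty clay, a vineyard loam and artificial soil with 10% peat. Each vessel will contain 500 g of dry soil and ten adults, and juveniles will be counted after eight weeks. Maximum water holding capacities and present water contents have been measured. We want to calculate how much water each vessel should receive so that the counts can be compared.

Juvenile counts depend on adult hydration, which depends on the suction h holding water in the soil. A pore of radius r drains at a suction proportional to 1/r. Volumetric water content θ therefore reflects the pores narrow enough to remain full, a relationship described empirically by

θ(h) = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n),

with residual content θr, saturated content θs and shape parameters α and n.

Holding capacity fixes only one point near the wet end, so equal percentages need not give equal h. Artificial soil does well at 40–60% and lies near −40 hPa (pF 1.6) at 55%. Fine soil can lie near −1,600 hPa at 60%.

We must consequently fix h and solve for water. Fit each curve to triplicates packed at test density and drained from saturation to at least pF 2.5. Then

added water = 500 g × [θ(40 hPa) × water density/dry bulk density − present gravimetric content].

This includes the dosing solution and typically brings natural soils to 65–80% of capacity. The argument does not prove that 40 hPa is optimal, so compare reproduction among the controls.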